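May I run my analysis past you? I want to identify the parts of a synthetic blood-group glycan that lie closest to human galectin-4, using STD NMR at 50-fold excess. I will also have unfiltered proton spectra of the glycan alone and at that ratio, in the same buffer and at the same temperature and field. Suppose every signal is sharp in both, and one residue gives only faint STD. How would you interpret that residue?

Comparing those two unfiltered spectra is what settles it, and in your case every line stays sharp. Galectin-4 can make STD misleading by broadening a residue beyond detection, as it does with the internal galactose of linker-bearing lacto-N-neotetraose. Your glycan's protons all remain measurable, so the ordinary analysis applies. Divide each proton's difference intensity by its off-resonance intensity, set the largest result to 100%, and express the others relative to it. Present that map and describe the faint residue as making little contact.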